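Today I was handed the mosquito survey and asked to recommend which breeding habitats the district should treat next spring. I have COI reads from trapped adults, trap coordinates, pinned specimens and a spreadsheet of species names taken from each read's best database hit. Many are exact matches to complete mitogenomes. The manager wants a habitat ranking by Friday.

First I must cut the winning references down to our amplicon and check, in a tree, that each groups with independently identified members of its named species. Habitat follows from species, so one mislabelled mitogenome could send crews to the wrong water, however perfect the match.

I also need COI references for every plausible local mosquito, since an absent species cannot compete for the top hit. Our pinned material, once keyed and sequenced, may fill gaps. I will shelve misplaced references, reassign the reads and only then rank habitats, marking unresolved names as provisional.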